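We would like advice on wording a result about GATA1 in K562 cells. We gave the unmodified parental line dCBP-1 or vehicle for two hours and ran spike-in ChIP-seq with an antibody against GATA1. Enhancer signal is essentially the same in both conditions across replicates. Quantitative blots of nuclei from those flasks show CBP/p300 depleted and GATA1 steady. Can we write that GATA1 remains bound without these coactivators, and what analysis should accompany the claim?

A rushed write-up could overreach by saying that GATA1 never needs CBP/p300. You tested whether it stays bound for two hours, and within that scope your reading is sound.

Flat ChIP signal can deceive when the factor comes from a doxycycline-driven transgene. The degrader may raise its production, offsetting poorer binding, and the inducer must then be adjusted in each condition. Your cells make GATA1 from its own gene, so there is no inducer to adjust. Native proteins still need an abundance check, and your nuclear blots have supplied it.

Go ahead with the ordinary analysis. Apply the spike-in factors, quantify both conditions over the same intervals, and plot treated against control signal. Show sites with high baseline CBP/p300 separately from those with little, so that a local loss cannot disappear into the average. Include the replicate spread and place the blots alongside.

Provided the coactivator-rich sites hold up, write that CBP/p300 is largely dispensable for keeping GATA1 on chromatin during a two-hour depletion. You do not need to repeat the ChIP.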